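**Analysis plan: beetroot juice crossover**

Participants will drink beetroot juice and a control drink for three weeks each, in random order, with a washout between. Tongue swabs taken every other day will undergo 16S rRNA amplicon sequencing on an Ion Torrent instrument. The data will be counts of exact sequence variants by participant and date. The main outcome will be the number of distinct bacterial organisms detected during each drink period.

The usual first move would be to cluster highly correlated variants and call each cluster an organism, because one genome often holds several slightly different 16S copies. We will not use that rule. The human tongue carries variants from different families that track each other almost exactly, and clustering them would very likely lower our outcome artificially. How many participants will have such pairs is an open question, so everyone's data will be screened.

**Nomination.** We will compute correlations within each participant, from both counts and relative abundances. These will serve solely to select pairs for review.

**Genome evidence.** Decisions will rest chiefly on this stage. Both sequences will be classified against the Human Oral Microbiome Database and searched with BLAST against whole genomes from the assigned and closely related taxa. We will tabulate the best full-length alignment of each variant to each genome. References offering one sequence per species will be excluded because they conceal copy differences.

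**Distinct taxa.** Variants will count separately when each closely matches a different taxon and the cross-matches are far below within-genome copy identity. That identity is typically around 99%, and values under about 90% will be considered clearly poor. Their covariation will be reported with no mechanism attached.

**Shared genome.** Where a genome includes both variants, we will graph their read ratio through both periods and the washout. A ratio remaining near the genomic copy ratio will support a provisional merge. Departures exceeding counting and technical noise, or swabs with one variant abundant alone, will override the genome match.

**Remaining pairs.** Similar variants with no shared genome will remain unresolved, since resident strains may be missing from databases and draft assemblies often collapse copies. We will estimate the drink effect with these pairs counted once and again with them counted twice. If the conclusion changes, we will sequence isolates from the participants concerned.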